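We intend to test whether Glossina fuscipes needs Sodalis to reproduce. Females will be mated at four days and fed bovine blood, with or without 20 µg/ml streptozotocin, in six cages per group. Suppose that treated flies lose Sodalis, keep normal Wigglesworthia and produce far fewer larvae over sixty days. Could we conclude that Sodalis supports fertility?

Your groups would differ both in carrying a microbe and in consuming a chemical. Whenever removal depends on a drug, its side effects can masquerade as the missing organism's function. Normal Wigglesworthia counts don't exclude that, so you could credit Sodalis with a role it doesn't have.

I would suspect the drug, although your species needs its own test. In G. morsitans morsitans, doses from 2.5 to 20 µg/ml leave Wigglesworthia unaltered yet wither the ovaries, permitting one larva at most. This is probably toxicity, and mothers fed 0.5 µg/ml continuously stay fecund while producing Sodalis-free young.

Try several doses near 0.5 µg/ml in every meal from emergence, and select the lowest that clears offspring while deposition matches controls for at least two cycles. Intercross those offspring without antibiotic, verify clearance and normal Wigglesworthia in the next generation, and make your fertility comparison with those unexposed flies.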